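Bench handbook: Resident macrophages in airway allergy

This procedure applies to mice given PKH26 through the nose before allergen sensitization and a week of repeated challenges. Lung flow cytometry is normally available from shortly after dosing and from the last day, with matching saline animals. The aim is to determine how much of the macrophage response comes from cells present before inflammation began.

A quick sign-off from first and last harvests can overstate specificity, because dendritic cells may carry dye only transiently.

1. Harvest labeled allergen and saline mice early and late in challenge week, since uptake timing is poorly established. Set thresholds with an undyed allergic mouse.

2. Gate dendritic cells separately using CD64 and MerTK, because negative monocytes and granulocytes cannot exclude transfer.

3. If they are positive, exclude them more strictly and reanalyze, since they can inflate resident counts.

4. Record baseline labeling in both macrophage compartments, because successful dosing can also label the interstitial gate.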